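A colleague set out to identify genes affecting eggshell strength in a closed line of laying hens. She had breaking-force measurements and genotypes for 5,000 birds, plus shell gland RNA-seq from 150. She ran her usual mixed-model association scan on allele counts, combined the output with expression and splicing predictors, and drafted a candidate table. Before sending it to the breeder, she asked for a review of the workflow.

These data arise from generations of mating among relatives, which brings together identical copies of founder haplotypes. Each copy may alter splicing equally, while shells weaken only when both are affected. An allele-count scan retains roughly 2q/(1+q) of such a locus's chi-square, where q is the allele frequency, so her table could lack whole regions.

She should rerun the model with 1/0/0 and 0/0/1 codings, wherever the tested homozygotes exceed about 0.5% of hens. For each variant she should save the more significant result, changing the sign if it came from 1/0/0. If peaks grow, the essential revision is to use that entire recessive set as the input to S-PrediXcan and colocalization. Her dosage predictors need no retraining, because they still mark the relevant haplotype. Regions better fitted additively keep their original statistics.

Candidates should pass Bonferroni correction and reach PP.H4 above 0.8. Support for this approximation is limited to one cattle breed, so she should check inflation outside peaks and plot shell strength by genotype. Purely additive loci will gain nothing.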